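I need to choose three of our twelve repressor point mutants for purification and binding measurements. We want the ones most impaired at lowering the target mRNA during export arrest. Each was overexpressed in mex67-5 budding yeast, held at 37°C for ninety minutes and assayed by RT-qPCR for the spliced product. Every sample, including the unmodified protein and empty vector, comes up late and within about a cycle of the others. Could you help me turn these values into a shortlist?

I would not pick proteins from these values. During an export block, the nuclear exosome can remove so much mature target that the empty vector approaches the assay's floor. Strong and weak repressors then look alike, and your shortlist could reflect noise. Restore the control signal first.

1. Transform mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with the twelve mutants, the unmodified repressor and empty vector. Include wild type and both single-mutant strains as controls.

2. Grow under selection at 25°C to early log phase. Collect baseline RNA before moving half of each culture to 37°C.

3. Before running the whole panel, sample empty-vector cells at 15, 30, 60 and 120 minutes. Estimate leftover cytoplasmic message as 2^(−t/h), for time t and half-life h. A 15-minute half-life leaves about 6% after an hour. Take the earliest point with little old message and enough spliced RNA to resolve a severalfold decrease. Waiting longer can cost you signal even without Rrp6.

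4. Validate that condition. The evidence for this approach is narrow and other labs have had mixed results, so see for yourself that the deletion raises the blocked control and that the unmodified repressor lowers it again. Confirm nuclear retention by in situ hybridisation. If the control stays near the detection limit, a nuclease such as Rat1 may dominate, and you still cannot rank the panel.

5. Assay independent transformants at the chosen time. Measure spliced and unspliced RNA separately against SCR1, within the quantitative range of the PCR. Their ratio is no substitute, because decay affects both.

6. Compute 1 − S(mutant)/S(empty vector), where S is normalised spliced RNA from the same strain, temperature and time. Do this for baseline too, since a constitutively expressed repressor acts before the block.

7. Shortlist the mutants that reproducibly repress least compared with the unmodified protein, after checking that they are expressed at similar levels.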